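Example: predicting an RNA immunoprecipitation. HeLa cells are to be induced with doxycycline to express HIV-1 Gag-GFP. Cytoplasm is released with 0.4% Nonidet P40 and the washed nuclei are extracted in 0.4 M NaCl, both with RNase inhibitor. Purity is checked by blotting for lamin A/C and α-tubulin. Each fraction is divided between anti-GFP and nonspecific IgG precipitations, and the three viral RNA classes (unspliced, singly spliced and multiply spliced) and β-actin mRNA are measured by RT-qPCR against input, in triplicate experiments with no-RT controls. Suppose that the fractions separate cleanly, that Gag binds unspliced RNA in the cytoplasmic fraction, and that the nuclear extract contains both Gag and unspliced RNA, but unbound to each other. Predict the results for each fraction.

Let's follow the RNA through the tubes and ask what else each ingredient does. Nonidet P40 frees membrane-associated Gag but generally leaves its nucleocapsid grip on RNA intact, and the RNase inhibitor should not disturb that grip. So the cytoplasmic complexes should reach the beads.

Could RNA stick to GFP or its antibody? The IgG control covers beads, plastic and generic antibody surfaces, though not those two specifically. To fake a positive, they would have to retain several times more RNA than that background. GFP is a compact, mildly acidic protein with no RNA-binding domain, and 0.4 M salt suppresses casual electrostatic sticking in the nuclear sample. Such sticking would also tend to recover β-actin and spliced RNA, so it is a poor source of selective enrichment.

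Next we have the salt and the incubation. Nothing is crosslinked, so salt could strip existing complexes, or free Gag could find RNA in the tube. But our premise is that they are unbound in the extract itself, where they have already had the chance to meet. Adding antibody gives us little reason to expect that to change. Diluting the salt substantially could, so we keep it constant, and we apply our conclusion to the extract without assuming it describes living nuclei.

For the cytoplasm, then, we predict tubulin without lamin A/C, and clearly higher recovery of unspliced RNA, as a percentage of input, with anti-GFP than with IgG. Singly spliced, multiply spliced and β-actin RNAs should be much less enriched, although Gag's general affinity for RNA may lift them somewhat above background.

For the nuclear fraction, we predict lamin A/C without tubulin, and readily detectable unspliced RNA in the input. Anti-GFP will bring down Gag-GFP protein, but all three viral RNA classes and β-actin will stay near IgG levels, giving enrichment of about one. The no-RT controls should be negative or negligible in both fractions.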